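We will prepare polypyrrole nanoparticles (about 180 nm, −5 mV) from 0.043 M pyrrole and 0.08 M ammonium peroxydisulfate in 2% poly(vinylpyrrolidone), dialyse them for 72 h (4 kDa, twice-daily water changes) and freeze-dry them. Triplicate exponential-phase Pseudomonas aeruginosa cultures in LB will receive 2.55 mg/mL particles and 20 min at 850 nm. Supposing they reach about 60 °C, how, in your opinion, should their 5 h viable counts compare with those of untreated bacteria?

Temperature is the main consideration here. P. aeruginosa stops growing in the low-to-mid forties Celsius, and at 60 °C exponential-phase cells typically lose a log of viability in roughly a minute or a few minutes at most. Even if warming takes up half of your 20 minutes, that leaves time for several logs of killing.

I did consider whether the preparation could kill without light, since 2.55 mg/mL is a substantial dose. However, residual persulfate, acid and pyrrole are all small enough to pass through a 4 kDa membrane, and about six water changes over 72 hours should reduce them by orders of magnitude. Any retained PVP is largely harmless to bacteria. At −5 mV, the coated particles also lack the strong positive charge usually behind membrane damage on contact. Dark toxicity would have to cause several logs of killing to rival the heat, which is unlikely. A culture with particles kept in the dark would document this, and I would expect it to grow much like the untreated one.

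The other question is whether survivors could recover by 5 hours. Heat-injured cells usually have a prolonged lag, and even a few subsequent doublings would restore only a log or two. Meanwhile, your untreated cultures will have kept growing, so regrowth should not close the gap.

I would expect the treated cultures to have far lower viable counts at 5 hours, by several orders of magnitude and quite possibly below your detection limit, while untreated cultures reach roughly 10⁸–10⁹ CFU/mL, depending on the inoculum. Photothermal heating would be the likeliest cause of that difference.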